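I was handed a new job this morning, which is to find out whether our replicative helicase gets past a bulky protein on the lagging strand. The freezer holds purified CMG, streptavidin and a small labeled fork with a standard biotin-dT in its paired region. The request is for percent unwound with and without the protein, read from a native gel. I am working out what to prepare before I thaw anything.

The fork is so short that the obstacle will sit near where CMG has to load. If I decorate the DNA beforehand, I could lose roughly half my signal, probably through crowding, and mistake that for stalling.

So CMG gets the naked fork first, for two hours at 37°C in 0.1 mM ATPγS. The obstacle goes on next, for as long as a pilot shift says saturation takes. Only then do I supply 2.5 mM ATP with surplus biotin and allow ten minutes at 30°C. Order does not matter for every geometry, so I will include the reverse order and an unobstructed fork. A drop confined to the reverse order would implicate loading.

That streptavidin worries me too. It holds on to single strands but leaves this attachment spontaneously in a duplex, and I might credit CMG with removing it. I will order traptavidin, which lets go about ten times more slowly. My first gel will be a mock reaction with free biotin and no CMG, to see whether the duplex keeps its protein.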